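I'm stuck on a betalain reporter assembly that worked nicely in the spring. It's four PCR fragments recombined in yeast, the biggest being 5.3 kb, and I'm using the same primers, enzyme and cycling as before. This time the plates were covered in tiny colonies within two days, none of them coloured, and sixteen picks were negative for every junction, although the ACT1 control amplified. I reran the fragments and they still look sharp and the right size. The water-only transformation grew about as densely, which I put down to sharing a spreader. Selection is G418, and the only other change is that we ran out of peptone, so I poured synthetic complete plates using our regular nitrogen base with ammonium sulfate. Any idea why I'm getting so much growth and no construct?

Your new plates are almost certainly the problem, because ammonium sulfate makes G418 much less effective. Untransformed cells are growing, which explains the ACT1-positive, junction-negative picks. A shared spreader wouldn't make the water control equally dense.

Either of these should restore selection:

- Borrow some peptone and return to YPD with 200 µg/mL G418, or whatever dose worked in spring.
- Make synthetic plates with 1.7 g/L nitrogen base without amino acids or ammonium sulfate, 1 g/L monosodium glutamate, your amino acid mix, 2% glucose and 2% agar. Add the same dose of G418 after cooling to about 55°C.

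Streak the parent and a known resistant strain on the new batch. Only the resistant one should grow within two days. If both do, make fresh G418 and test 200 to 500 µg/mL.

Keep your current plates, since real assemblies may be hiding in the background. Replica-plate them onto the new medium, restreak anything that grows strongly, and check those junctions. Colour can lag behind growth, so don't discard pale colonies straight away.

I'd repeat the transformation in parallel with the same fragments, allowing three to four hours of recovery in rich medium so resistance is expressed before plating. Nothing here suggests your PCRs or design need changing.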